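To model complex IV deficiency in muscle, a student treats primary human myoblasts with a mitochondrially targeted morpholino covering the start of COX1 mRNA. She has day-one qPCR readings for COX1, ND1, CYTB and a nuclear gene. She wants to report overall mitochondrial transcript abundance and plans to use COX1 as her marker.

Her marker is the very transcript being blocked in living cells. Its signal equals the general mitochondrial change multiplied by a COX1-specific change, which can be a sharp fall despite no cleavage. She should therefore estimate the general change from ND1 and CYTB, then divide COX1's fold change by it. Internal-site morpholinos and isolated mitochondria lack this fall. Impaired translation may explain it, although ribosome inhibitors give conflicting RNA responses across labs for unknown reasons. She should check each target in her myoblasts and verify silencing by labeling new proteins.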